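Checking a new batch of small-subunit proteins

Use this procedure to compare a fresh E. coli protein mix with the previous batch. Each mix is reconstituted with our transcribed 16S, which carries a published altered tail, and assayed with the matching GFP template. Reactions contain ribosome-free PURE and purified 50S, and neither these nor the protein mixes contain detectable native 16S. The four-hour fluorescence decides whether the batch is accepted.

1. Keep the existing reporter. Leak matters when native 30S subunits share the tube and read its Shine–Dalgarno (SD) sequence, and these reactions have none.
2. Run both batches at 37 °C with blanks lacking 16S, which establish background.
3. Subtract the blanks and divide fresh-batch output by previous-batch output. This gives relative activity, because only reconstituted subunits can translate.
4. Revisit the reporter only if native 30S is introduced. Leak differs among labs, so measure it then. Complementing both the standard strong SD and the anti-SD is one possible remedy.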